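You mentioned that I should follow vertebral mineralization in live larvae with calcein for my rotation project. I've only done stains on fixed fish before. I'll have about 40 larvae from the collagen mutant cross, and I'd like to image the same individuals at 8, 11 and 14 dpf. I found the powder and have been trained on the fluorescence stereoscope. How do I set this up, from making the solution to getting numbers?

I'd stain briefly before each session and house the larvae individually, then genotype at the end so you score blind. Check first that your animal protocol covers repeated anesthesia at these ages, and practice on a few spare fish.

Make 0.2% calcein by stirring 100 mg into 50 mL of deionized water, slowly adding NaOH until it dissolves and holds at pH 7.0 to 7.4. The pH matters because unadjusted calcein is acidic enough to kill larvae. Check that your powder isn't calcein AM. Filter the solution, refrigerate it in foil for the week, and warm it to 28°C before use.

Stain for 10 minutes, rinse three times in fish water, then allow 10 to 20 minutes of swimming to clear unbound dye. Mesh-bottomed inserts make transfers gentler. Anesthetize a few at a time in about 0.016% buffered tricaine, lay them on their sides in 3% methylcellulose, and image with the GFP filter. Keep zoom and exposure fixed, leaving headroom for brighter bones at 14 dpf. Take a brightfield picture for length, then recover them promptly in fresh water.

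Keep each larva in about 8 mL in labeled six-well plates, with daily water changes and your facility's usual feeding. On imaging days, feed afterward, because a glowing gut can obscure the anterior vertebrae.

In Fiji, count mineralized centra as your main readout, and measure standard length and the area of the same three centra each time. Note fusions and misshapen vertebrae too. Intensity is less reliable because it varies with rinsing. Plot counts against length as well as age, since small fish mineralize later, and compare genotypes using a mixed model with fish as a random effect. A heterozygous incross gives only about ten homozygotes before losses, so plan on a second clutch.

If the fish carry GFP, use live alizarin red instead, at 0.01% for 15 minutes. If repeated handling stunts growth, use separate groups at each age.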